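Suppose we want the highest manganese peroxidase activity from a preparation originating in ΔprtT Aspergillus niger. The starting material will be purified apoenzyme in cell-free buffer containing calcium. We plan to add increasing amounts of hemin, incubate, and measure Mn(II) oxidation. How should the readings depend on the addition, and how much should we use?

Activity is proportional to the amount of folded enzyme holding heme. In growing ΔprtT cultures, cells make heme, and soy or milk can equal hemoglobin's boost. That varies between labs, so cultures warrant a check against hemoglobin and fresh hemin.

Here we have apoenzyme and no cells. All heme must therefore come from our addition. Each enzyme binds one, so active enzyme cannot exceed the smaller of the two molar amounts, and activity rises until the usable sites fill. Titrate fresh hemin, subtract hemin-only blanks, and use the lowest dose that reaches the plateau.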